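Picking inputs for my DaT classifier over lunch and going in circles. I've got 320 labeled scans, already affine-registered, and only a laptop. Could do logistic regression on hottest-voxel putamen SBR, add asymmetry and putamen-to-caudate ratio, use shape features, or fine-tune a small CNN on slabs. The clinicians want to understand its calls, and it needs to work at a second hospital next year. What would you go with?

I'd use ridge logistic regression with the worse side's putamen SBR, putamen asymmetry and the putamen-to-caudate ratio, plus age. Those match how clinicians read the scan, 320 cases is plenty, and the two ratios should be less sensitive to the camera than SBR itself. Keep SBR in, though, because the ratios can miss balanced loss.

Affine registration leaves small heads with oversized striata, so a fixed hottest-voxel count inflates their SBR. In generous putamen masks, use round(1250 × DET^0.6) voxels per side for 2 mm voxels, where DET is the native-to-template determinant in millimeters. Check at each hospital that this weakens the correlation between SBR and DET in normal scans.

Standardize the inputs and tune the penalty within nested, stratified five-fold cross-validation, split by patient. Run SBR alone as your baseline, and keep it if the extras add nothing. Show clinicians the probability and each feature's contribution, with an indeterminate band for borderline scans.

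Shape features are the next step if your errors have normal SBR but visibly shortened putamina, although they depend on resolution. A small CNN is feasible on a laptop and can tolerate camera differences with good augmentation, but it's harder to explain. I'd revisit it once you have data from several sites.

The move will probably matter more than the model. Match reconstruction and attenuation correction, scan a striatal phantom at both hospitals, and test the frozen model on around 100 local cases, expecting to recalibrate. Ask for those scans now. Also check where your labels came from, because training on visual reads teaches it to imitate your readers, while follow-up diagnoses give a stronger test.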